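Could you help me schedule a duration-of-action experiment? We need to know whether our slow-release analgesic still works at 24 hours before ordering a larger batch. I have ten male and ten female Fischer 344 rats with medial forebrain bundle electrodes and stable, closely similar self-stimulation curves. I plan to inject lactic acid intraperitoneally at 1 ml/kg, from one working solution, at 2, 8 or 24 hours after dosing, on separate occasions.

Plan on two working solutions, or protection may seem longer in whichever sex is challenged less.

First, step up acid strength within each sex until both show similar, partial losses of maximal rate. Anticipate roughly 1.8% for females, a third of the males' 5.4%. Published findings conflict, so confirm this locally.

Keep 5.4% away from females. One exposure may virtually erase responding without full recovery in a fortnight, though support for that is limited.

Then run your delays, proceeding only when each rat's original baseline returns. Report duration separately by sex, stating acid strength.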